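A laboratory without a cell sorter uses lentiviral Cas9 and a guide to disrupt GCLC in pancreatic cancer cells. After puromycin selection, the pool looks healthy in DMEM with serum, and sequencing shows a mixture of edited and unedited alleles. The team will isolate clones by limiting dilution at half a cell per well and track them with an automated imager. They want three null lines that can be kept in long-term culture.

**Question 1. What should the dilution medium contain, and why?**

It should contain **3 mM reduced glutathione (GSH) and 100 µM β-mercaptoethanol**. For 50 mL, dissolve 46 mg of GSH freshly in water and add it with 91 µL of 55 mM β-mercaptoethanol. Keep both present through cloning, expansion and routine culture. Starting at transduction and refreshing every two to three days are reasonable but untested precautions.

Dilution, like sorting, separates knockouts from the wild-type neighbours that partly rescue them. Ferroptosis protection seems logical because GPX4 uses GSH, but these cells die largely by apoptosis. GSH ethyl ester cannot be relied on to restore intracellular GSH, and N-acetylcysteine does not bypass the missing enzyme.

**Question 2. Can the imager identify good wells and suitable media by day four?**

No, that is too early. GSH alone can look as good as the combination over a few days and still give almost no colonies. To assess another medium, seed 1,000–3,000 knockout cells per 60 mm dish and compare it with the combination at days 10 and 17.

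Retain wells with small, late colonies, because true knockouts lag even when supplemented. Confirm them by sequencing and immunoblotting. Their intracellular GSH should remain depleted, which does not mean that the medium has failed.

**Question 3. How can the team tell whether this applies to its line?**

A check is necessary because the evidence is narrow, other groups have mixed findings, and the doses are not proven optima. Wash out the supplements and assign cells to no addition, the combination, 10 µM vitamin E or 20 µM Q-VD-OPh, a caspase inhibitor. Include a ferroptosis-positive control, and measure viability and BODIPY C11 oxidation over 96 hours.

Expect most untreated cells to die. The combination should protect fully, Q-VD-OPh partly and vitamin E not at all. If lipid peroxides increase and vitamin E rescues, add ferroptosis protection.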